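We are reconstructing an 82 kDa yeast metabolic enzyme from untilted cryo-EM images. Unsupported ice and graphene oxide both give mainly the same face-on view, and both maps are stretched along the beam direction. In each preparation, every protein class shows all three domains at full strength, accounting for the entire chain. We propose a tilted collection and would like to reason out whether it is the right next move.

Start with how the images arise. Suppose a fraction f of molecules in unsupported ice stays whole, while the rest lose order in one region, perhaps at the air–water interface. That region's average density is roughly f times its full value. When f is small, the map looks truncated even though whole molecules remain, possibly in orientations that graphene oxide lacks.

A procedure follows for that circumstance. Process the graphene oxide data separately to identify complete molecules. Since partial molecules dominate classification, remove their large classes from the full unsupported stack, including rejects. Repeat 2D classification with more classes until no new complete views emerge, and keep those with secondary structure, rather than relying on 3D sorting. If the orientations are complementary, merge the intact sets, remove duplicates and refine. To obtain N more intact particles at y per micrograph, collect N/y micrographs in thin ice. This has support from only one protein, so f must be measured.

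For this enzyme, however, every unsupported class already shows the entire chain at full strength. Thus f is close to one, and no partial majority is concealing anything. The gap comes from how whole molecules orient, so proceed with tilting as proposed.

1. Collect a trial set in unsupported ice at 30–35°. Molecules lying on one face have random in-plane rotations, so tilting spreads their single viewing direction into a cone.
2. Correct motion and estimate defocus locally, because height varies across a tilted image.
3. Classify normally and look for new views with clear secondary structure. The path through the ice grows as 1/cos θ, or by about a fifth at 35°, which costs signal.
4. Refine, then compare angular coverage and directional resolution with the untilted map, and check the helices against prediction.
5. Collect more only if the map improves, since gains below 100 kDa are possible but variable.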